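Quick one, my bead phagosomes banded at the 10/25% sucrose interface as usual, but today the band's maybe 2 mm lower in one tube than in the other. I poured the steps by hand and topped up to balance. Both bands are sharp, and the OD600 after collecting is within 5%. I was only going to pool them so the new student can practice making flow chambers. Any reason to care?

No, go ahead and pool them. With hand-poured steps and a top-up to balance, the interface can easily sit 2 mm lower in one tube, and the phagosomes simply collect wherever it is. Sharp bands at the expected interface and matching OD600 readings say that both gradients worked.

Give the pool a gentle mix before the student takes each aliquot, and keep it on ice. If they'll be checking their chambers under the microscope, dilute the sample a few fold in your usual buffer, since the leftover sucrose makes these buoyant phagosomes slow to reach the coverslip.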